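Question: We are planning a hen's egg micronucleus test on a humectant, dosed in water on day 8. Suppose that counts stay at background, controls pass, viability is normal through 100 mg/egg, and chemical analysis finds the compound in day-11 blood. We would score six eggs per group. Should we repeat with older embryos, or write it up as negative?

Best answer: An absent response always raises the question of whether enough could be given. If subjects die at low exposures, the active range may never be reached. That is how day-8 dosing misses benzo[a]pyrene, and why negatives with strong toxicity below 1 mg/egg are retested with one day-9 application, when more may be tolerated.

For that problem to arise, toxicity has to restrict the dose. Yours would reach the assay's 100 mg/egg maximum with normal survival, so hardier embryos would buy you nothing. A compound causing neither toxicity nor micronuclei does need proof of exposure, and your blood analysis would supply it.

Write it up as negative on the standard schedule. Include the doses, viability, control results and blood measurements, and state that the protocol's ceiling set the top dose.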